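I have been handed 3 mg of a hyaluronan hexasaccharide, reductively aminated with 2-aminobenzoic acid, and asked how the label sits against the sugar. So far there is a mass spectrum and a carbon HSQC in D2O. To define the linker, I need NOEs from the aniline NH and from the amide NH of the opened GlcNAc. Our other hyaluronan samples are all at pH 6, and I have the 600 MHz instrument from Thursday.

A quick NOESY at pH 6 could leave the linker looking disordered merely because its aniline NH was exchanging too fast to give cross peaks. Generic rates would send me to pH 7.5 or 8, but that is probably still too low. The likely reason is that protonation keeps the aniline exchanging in mild base, while this amide survives above 9.

I will therefore make pH 9.4 my leading candidate. That figure rests on one tetrasaccharide, so I need my own screen. Using 95% H2O and 5% D2O at the NOESY temperature, I will take 1D spectra from pH 6 to 10, in small steps beyond 8.5. I will track both linker protons separately and choose the pH where the weaker looks best, cooling if it is marginal.

Will an alkaline structure mean anything near neutrality? I will assign proton and carbon shifts at my chosen pH and at 6. Negligible differences would support using the model across that range. Otherwise, I must say that it may describe only the alkaline form.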